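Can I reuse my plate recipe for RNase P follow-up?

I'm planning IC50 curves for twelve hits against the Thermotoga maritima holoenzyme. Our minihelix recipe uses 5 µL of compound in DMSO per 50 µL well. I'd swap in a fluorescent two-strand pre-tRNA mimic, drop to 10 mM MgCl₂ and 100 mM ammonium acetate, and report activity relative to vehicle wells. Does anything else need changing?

Your solvent probably does. That recipe gives 10% DMSO. The enzyme takes 30% on a minihelix in high Mg²⁺ and salt, but in practice only about 2% under your new conditions. Since you define vehicle wells as full activity, your curves would conceal the loss.

Before making stocks, measure initial rates without compound in three wells each of plain buffer, 10% DMSO and 10% PEG 200. Calibrate every condition with intact and completely cleaved mimic, because solvent can shift the fluorescence. Plain buffer has to give obvious cleavage for the test to count.

If DMSO matches plain buffer, keep your recipe. If it is consistently slower, look at the PEG wells. People do get dose-response curves with the mimic in PEG 200, although that advice comes from use and not from side-by-side rates.

Should PEG slow cleavage or fail to dissolve your hits, use stronger DMSO stocks and reduce the percentage until activity holds. Otherwise, dissolve the hits in PEG 200, run at 10%, and put solvent-free wells on every plate.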